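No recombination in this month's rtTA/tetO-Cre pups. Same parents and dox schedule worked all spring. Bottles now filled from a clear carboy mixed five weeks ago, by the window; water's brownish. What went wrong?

The doxycycline has almost certainly degraded. It breaks down in water over time, faster in light and warmth, and browning is a typical sign. Five weeks by a window could easily leave too little to activate rtTA. If the mix contains sucrose, microbial growth may also have put the mothers off drinking.

Discard it and wash or replace the carboy and bottles. Make only what you need from powder, at the concentration that worked in spring (commonly 2 mg/mL with 1 to 5% sucrose). Use amber or foil-wrapped bottles, change them every two or three days, and weigh them to confirm drinking. Dox chow, typically 625 mg/kg, is a good alternative if frequent mixing is impractical.

The quickest confirmation is to give a spare mouse carrying all the alleles fresh dox for about a week and check for recombination, provided the driver is active at that age. If that fails, try new powder, recheck genotypes and run a spring sample through your assay as a positive control. If your schedule normally starts in the first days of pregnancy, retest on a new litter too, since some tetO transgenes may become silenced without early dox.

This month's pups may still be inducible if the developmental window doesn't matter, but don't use them as untreated controls, since they may have had partial exposure. Switch any pregnant or nursing dams on the schedule to fresh dox today, and flag other litters supplied from that carboy.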